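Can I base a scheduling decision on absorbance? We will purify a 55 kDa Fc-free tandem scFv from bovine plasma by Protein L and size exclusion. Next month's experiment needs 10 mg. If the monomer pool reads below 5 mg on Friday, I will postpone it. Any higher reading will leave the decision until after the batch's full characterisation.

You are treating one peak as one substance, which overcounts whenever something else moves with it. Folded, uncut DNA similarly inflates apparent cleavage by running alongside cut strands on a gel.

Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and 50 kDa kappa chains that join the monomer. That is why clean preparations call for a Protein G flow-through step to remove IgG, and gels of the fractions.

But those contaminants can only add absorbance, and you will act only on a low reading. If everything together falls below 5 mg, your product cannot reach 10 mg. Measure the pool as planned, and postpone if it falls below your threshold.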